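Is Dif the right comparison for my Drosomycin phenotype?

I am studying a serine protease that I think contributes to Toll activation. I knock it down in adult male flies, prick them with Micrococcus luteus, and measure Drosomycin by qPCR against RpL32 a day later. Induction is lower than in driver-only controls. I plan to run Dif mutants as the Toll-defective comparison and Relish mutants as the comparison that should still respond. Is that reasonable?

Yes, go ahead. Those controls become misleading when a Drosomycin reporter is induced by Spätzle in S2 cells. There, induction can depend on Dorsal and Relish while largely surviving loss of Dif, so pathway assignment has to rest on upstream components such as MyD88 and Imd. You are working in adult flies, where Dif is the main Toll effector, and the cell culture pattern should not be carried over.

Collect challenged and unchallenged flies of every genotype, matched for age and genetic background. Normalise Drosomycin to RpL32, then express each value as a percentage of its challenged control. Expect induction to be strongly reduced in Dif mutants and largely retained in Relish mutants. Labs do not all agree on how much Relish contributes to Drosomycin expression, so confirm that your stocks behave this way in the first run.

Measure additional targets as well, including another Toll-responsive gene and Diptericin after an E. coli challenge, since one knockdown can affect targets differently. A Dif-like defect with an intact Imd response would support a role for your protease in Toll activation.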